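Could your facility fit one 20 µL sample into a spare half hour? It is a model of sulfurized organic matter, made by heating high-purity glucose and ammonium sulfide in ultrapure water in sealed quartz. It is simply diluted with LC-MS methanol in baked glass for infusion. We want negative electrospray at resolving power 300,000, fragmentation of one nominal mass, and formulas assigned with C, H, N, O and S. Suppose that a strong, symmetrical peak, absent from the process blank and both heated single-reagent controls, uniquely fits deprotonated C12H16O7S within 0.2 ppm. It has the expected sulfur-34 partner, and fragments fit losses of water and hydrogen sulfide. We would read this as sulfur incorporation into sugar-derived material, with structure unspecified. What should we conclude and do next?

This formula makes chemical sense, since two glucoses plus hydrogen sulfide minus five waters gives C12H16O7S. Still, a unique fit is unique only among the elements allowed, so I should consider what else the preparation supplies.

Hot ammonium sulfide is alkaline and can dissolve some quartz. Silicate bound to sugar products might appear only in the complete reaction, escaping every control. Replacing CS with SiO gives C11H16O8Si, just 0.23 millidaltons lighter. At mass 303 the peak is about one millidalton wide, so symmetry would not exclude it, and the 0.8 ppm difference leans heavily on calibration.

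Does that alternative survive the other evidence? Silicon-30 would give a partner of roughly similar abundance to sulfur-34, but about one millidalton higher, a displacement of over 3 ppm that should be evident here. More decisively, a sulfur-free ion cannot lose hydrogen sulfide. Isolating a whole nominal mass admits neighbours, but I would need both a misread isotope peak and a neighbour supplying just the right fragment. I drop silicon as the explanation for the main peak.

Leftover sulfide could instead cling to a sulfur-free sugar product during electrospray. That cluster would have the right formula and isotope partner, and would lose hydrogen sulfide. However, I would expect it to fall apart that way much more readily than it loses water while keeping sulfur, so the water loss favours covalent attachment. A cluster of two smaller organic molecules would still require sulfur in one of them, leaving the claim intact.

Methanol could add to a carbonyl and contribute a carbon, but it cannot supply sulfur, and no structure is being claimed. Sulfur-containing background from solvent or glass should appear in the blank, and ordinary sulfonate contaminants would tend to give sulfur oxide fragments.

I am quite confident in the modest reading, especially as sulfide reacts readily with sugar-derived carbonyl compounds. We should take the sample as proposed and, given these results, report an ion assigned as deprotonated C12H16O7S that supports sulfur incorporation into sugar-derived material, structure unspecified. No further experiment is needed for that conclusion.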